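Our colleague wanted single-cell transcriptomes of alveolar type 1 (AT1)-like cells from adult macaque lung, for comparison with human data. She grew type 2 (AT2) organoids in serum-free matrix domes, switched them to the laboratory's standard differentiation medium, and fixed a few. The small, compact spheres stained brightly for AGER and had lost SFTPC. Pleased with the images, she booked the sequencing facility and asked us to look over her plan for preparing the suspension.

The staining establishes marker induction, but sequencing depends on cells surviving release. Standard differentiation removes Wnt activators and growth factors while inhibiting LATS to activate YAP. In adult human organoids, this can leave compact, vacuolated structures that come apart only with damage, so her transcriptomes could largely describe injury.

We recommend leaving the expansion medium complete, because AGER induction does not require withdrawal. She should grow fresh domes for about ten days, then add a LATS inhibitor for seven, keeping CHIR99021 and all other supplements and feeding every two to three days. TRULI at 10 µM is a provisional dose. Digestion in TrypLE at 37°C may still take thirty minutes. She should pipette and look every four minutes, then quench in cold medium once single cells predominate.

Her data will include AT2 cells, and most AT1-like cells will probably be transitional. The advice comes from human cultures, with no quantified viability gain, so she should count live AGER-positive singlets per spare macaque dome before confirming the booking.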